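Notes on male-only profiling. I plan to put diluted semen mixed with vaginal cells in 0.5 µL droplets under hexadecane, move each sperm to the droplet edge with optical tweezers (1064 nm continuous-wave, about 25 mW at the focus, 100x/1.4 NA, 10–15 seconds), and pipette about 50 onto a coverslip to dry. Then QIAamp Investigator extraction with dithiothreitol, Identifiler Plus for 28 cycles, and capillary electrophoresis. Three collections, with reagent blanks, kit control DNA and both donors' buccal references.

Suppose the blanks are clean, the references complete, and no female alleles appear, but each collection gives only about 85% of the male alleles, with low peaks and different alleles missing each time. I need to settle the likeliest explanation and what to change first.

A sperm carries about 3 pg of DNA, so 50 provide roughly 150 pg, or about 25 copies of each heterozygous allele. Recovery from the coverslip and column will lose some, and only part of the eluate may enter the PCR. That could leave a few tens of picograms, against the roughly 1 ng the kit is designed for at 28 cycles. With so few copies, chance decides which alleles clear the detection threshold, giving low peaks and different gaps each time.

Could the trap be damaging the DNA? DNA barely absorbs at 1064 nm, and 25 mW warms water by roughly a degree or less. A 15-second exposure is very unlikely to break an appreciable share of targets only a few hundred bases long, so the laser settings can stay.

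The likeliest explanation is stochastic dropout from too little template. I will first increase the amount reaching the PCR, by collecting roughly 200 sperm and concentrating the eluate so that all of it is amplified.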